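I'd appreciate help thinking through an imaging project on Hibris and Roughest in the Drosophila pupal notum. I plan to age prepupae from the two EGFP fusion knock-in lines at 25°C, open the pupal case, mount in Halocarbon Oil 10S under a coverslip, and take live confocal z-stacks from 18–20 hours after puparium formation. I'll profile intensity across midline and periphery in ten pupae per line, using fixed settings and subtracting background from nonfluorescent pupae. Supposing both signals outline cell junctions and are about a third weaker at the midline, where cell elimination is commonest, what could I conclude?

The measurement compares two regions within the same animal, with fixed settings and autofluorescence subtracted. Treating each pupa as one replicate, ten per line should be enough to resolve a reasonably consistent difference of a third.

You are seeing tagged proteins, so it is fair to ask whether EGFP could create the pattern. Knock-ins keep the genes under their own regulatory sequences, and both fusions reach the junctions, where these adhesion proteins belong. A general effect of the tag on brightness or stability would apply to midline and periphery alike and largely cancel in the ratio. To produce your result, it would have to alter accumulation specifically in one region, and do so in the same direction for two separately tagged proteins. Nothing you describe suggests that, so I would take the fluorescence as a fair report of their distribution.

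The link to cell elimination is a spatial one. The images show where the proteins are scarcer, while establishing that scarcity makes cells more likely to be lost would take a change in Hbs or Rst levels followed by counts of eliminated cells.

You could conclude that Hibris and Roughest are junctional proteins in the notum at 18–20 hours after puparium formation, and that both are less abundant at the midline, by about a third in fluorescence, coinciding with the region where cell elimination is most frequent.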